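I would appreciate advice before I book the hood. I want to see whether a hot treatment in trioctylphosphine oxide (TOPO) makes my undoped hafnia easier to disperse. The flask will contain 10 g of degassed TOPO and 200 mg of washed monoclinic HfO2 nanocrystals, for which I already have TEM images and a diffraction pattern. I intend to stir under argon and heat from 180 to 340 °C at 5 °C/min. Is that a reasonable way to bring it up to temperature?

Your hafnium enters the flask as washed, finished crystals, so there are no precursors to nucleate during heating. The ramp matters when making hafnia from its chloride and isopropoxide in TOPO. There, gradual warming yields monoclinic rods, and getting tetragonal dots requires adding the mixed powders to solvent already at 340–390 °C. Your particles acquired their phase before this experiment. Load them with the TOPO and ramp as planned, then cool, wash, and compare their dispersibility, images and diffraction pattern with those of the starting material.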